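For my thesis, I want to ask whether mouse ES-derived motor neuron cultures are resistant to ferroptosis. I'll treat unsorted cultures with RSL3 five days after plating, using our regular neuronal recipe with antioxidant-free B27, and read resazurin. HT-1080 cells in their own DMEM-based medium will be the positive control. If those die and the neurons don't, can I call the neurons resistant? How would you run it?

That conclusion could credit the neurons with protection supplied by their medium. Regular motor neuron recipes include β-mercaptoethanol (BME), which guards these cultures against RSL3, and switching B27 doesn't remove it. Dead HT-1080 cells would show only that your stock works in their medium.

Reports from different labs don't all agree, so put your own cultures to the test:

1. Raise one batch normally, then allocate wells to treatment with or without BME.
2. Make a separate RSL3 series in each medium, in twofold steps from 2 µM to below 1 nM. Half-maximal loss without BME falls at roughly 10 nM.
3. Take off all the old medium before dosing. Adding an equal volume on top leaves half the BME.
4. Include vehicle, no-cell blanks and RSL3 plus 1 µM ferrostatin-1 for each medium, and read at 24 hours.

Show both curves in your thesis, with any toxicity from removal itself, and don't label the BME-free curve as normal sensitivity. If killing is the same in both, retain your recipe. If it increases without BME and ferrostatin-1 blocks it, conclude that RSL3 can induce ferroptosis in these cultures, and do the remaining treatments without BME.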